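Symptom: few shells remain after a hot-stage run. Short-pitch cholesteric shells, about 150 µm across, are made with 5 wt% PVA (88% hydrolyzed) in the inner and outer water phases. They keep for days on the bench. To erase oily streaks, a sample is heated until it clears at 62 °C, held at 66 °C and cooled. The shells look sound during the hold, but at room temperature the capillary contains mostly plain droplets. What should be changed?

Likely cause: the PVA grade does not suit this thermal program. At 5 wt%, 80–89% hydrolyzed PVA can protect shells throughout heating, yet let them burst within seconds of returning from isotropic to cholesteric. Longer chains do not cure this.

Remedy: if you only want uniform color, anneal fresh shells well below 62 °C. Even shells that survive clearing return with an irregular fan texture that heals very slowly.

If clearing is essential, remake them with 5 wt% PVA of at least 98% hydrolysis in both water phases, dissolved at 90–95 °C. Although less surface-active, these grades keep shells whole. Make this change before adjusting the cooling rate. It also largely or entirely removes the anchoring switch just below clearing, so expect few or no focal conic domains.

Check: run a small sample through the whole program, approaching clearing at about 0.3 K/min, and count shells before and after. Start filming before cooling. Isolated bright islands between crossed polarizers warn of rupture, while even brightening suggests survival. The evidence is qualitative and covers one mixture family, so test yours.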